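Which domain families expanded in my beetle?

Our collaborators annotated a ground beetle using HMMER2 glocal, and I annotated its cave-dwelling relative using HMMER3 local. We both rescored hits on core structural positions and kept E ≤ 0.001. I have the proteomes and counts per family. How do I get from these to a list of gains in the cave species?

Subtracting those counts could mistake a software difference for evolution. After core rescoring, reported false hits pass 0.001 more readily under HMMER3, which needs a cutoff very roughly 100 to 1,000 times lower.

Check this by searching proteins of known superfamily with each program. Give each the cutoff that passes, say, 1% of its own reported wrong-superfamily hits, and validate on unused superfamilies. Equal rates still do not guarantee equal sensitivity or error counts, so run both beetles through the same calibrated pipeline before counting gains.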